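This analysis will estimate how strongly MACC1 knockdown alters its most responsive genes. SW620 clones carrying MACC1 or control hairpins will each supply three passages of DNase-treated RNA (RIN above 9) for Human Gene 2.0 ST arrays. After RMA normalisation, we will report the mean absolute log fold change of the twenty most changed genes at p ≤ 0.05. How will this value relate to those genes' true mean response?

The same measurements will both choose your twenty genes and estimate their response. Genes whose errors happen to exaggerate their change are more likely to make the list, and taking absolute values stops those errors cancelling. The p-value filter does not cure this. As a rough guide, a standard error of 0.15 log2 units across tens of thousands of genes gives chance extremes near 0.6. That matters greatly if the leading changes are around 1, but little if they are around 3.

Clone and hairpin effects are probably the larger concern. Three passages of a clone repeat its peculiarities, so stable differences unrelated to MACC1 can be both large and highly significant. Ranking by magnitude enriches for these too, and good RNA quality offers no protection.

Working the other way, arrays and RMA tend to compress fold changes. This could offset or even exceed the inflation for strong, real responders, so the value is not a strict upper bound on changes in transcript abundance. It does nothing to remove wrongly selected genes.

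Expect the value to overstate those genes' true mean response to MACC1 loss on the array's scale, with smaller changes on independent repetition. The size of the excess cannot be determined from this design. Fix the list and each gene's direction now, then remeasure in independent clones or pools with a second hairpin, ideally by qPCR, and report that mean. Shrinkage estimates would reduce the noise bias in the existing data, but would leave the clone effects.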